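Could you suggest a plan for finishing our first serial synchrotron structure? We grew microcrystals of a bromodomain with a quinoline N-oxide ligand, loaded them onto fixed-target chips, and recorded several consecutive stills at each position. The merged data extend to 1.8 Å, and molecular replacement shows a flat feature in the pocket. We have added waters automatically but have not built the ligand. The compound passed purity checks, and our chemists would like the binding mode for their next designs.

Let the density tell you where the ligand's oxygen is before you commit to restraints. Quinoline N-oxides can rearrange, apparently in the beam, with the 2-quinolone the likeliest product. Purity checks cannot speak for irradiated crystals, and spreading exposure over many crystals does not guarantee an intact ligand. Building straight from the drawing could give a convincing fit to the wrong isomer.

1. Delete the pocket waters, since one may occupy the oxygen's real position. Refine and calculate a difference map while the ligand is still absent.
2. Place the fused ring using its outline and substituents, and rule out the flipped orientation. Then identify the ring atom joined to the oxygen density. Everything else depends on this assignment.
3. Run a trial refinement as the N-oxide. Negative density on oxygen, paired with positive density 1.2–1.4 Å from an adjacent carbon, points to migration. Unpaired negative density points to loss.
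4. If migration is credible, refine both candidates identically with their own restraints, expecting about 1.30 Å for N–O and 1.24 Å for C=O. Judge by residual peaks, oxygen B-factors relative to ring atoms, and hydrogen bonding, since the quinolone has an NH donor. R-free will not resolve this. Include both species only if both positions have density.
5. Merge first and last exposures separately, provided each set is complete enough. A carbon-bound oxygen that strengthens with dose implicates the beam. Unchanged maps leave rapid or prior conversion open. This check is useful because radiation is only an inferred cause, based on sparse evidence. Chromatography of unexposed slurry may help where intact mass cannot.
6. Deposit what the map supports, with the matching chemical definition, and name both the added and modeled compounds. Retain the N-oxide if oxygen sits on nitrogen, or with a stated caveat if the map is ambiguous.

If the oxygen has moved, tell your chemists that its contacts cannot explain the original compound's affinity.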